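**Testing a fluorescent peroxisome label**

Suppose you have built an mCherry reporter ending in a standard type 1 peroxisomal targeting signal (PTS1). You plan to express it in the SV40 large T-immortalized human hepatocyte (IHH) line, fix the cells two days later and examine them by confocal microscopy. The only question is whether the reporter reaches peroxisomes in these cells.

Stain the transfected cells for catalase, using a fluorophore well separated from mCherry. Include untransfected cells to set the background and singly labeled samples to check for bleed-through. Score cells with modest expression, since excess reporter can remain in the cytosol and obscure the puncta.

There are experiments in which catalase gives false reassurance in this line. An IHH stock can lack PEX7, the receptor for proteins with the type 2 signal, PTS2, although this is known for just one stock of IHH-A5. Such cells keep their punctate catalase while being markedly deficient in PTS2 import, plasmalogens and phytanic acid α-oxidation. Work on any of those calls for a thiolase stain as well.

This reporter, however, carries PTS1. It uses the same route as catalase, and that route does not need PEX7. Catalase is therefore the appropriate marker, and a thiolase stain would not change the interpretation. Go ahead with the ordinary colocalization, and if the mCherry puncta coincide with catalase, conclude that the reporter reaches peroxisomes.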